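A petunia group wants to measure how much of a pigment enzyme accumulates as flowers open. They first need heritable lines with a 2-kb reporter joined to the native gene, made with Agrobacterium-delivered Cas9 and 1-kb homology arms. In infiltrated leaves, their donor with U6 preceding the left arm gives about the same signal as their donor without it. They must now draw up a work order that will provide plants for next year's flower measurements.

**Question 1. Do the readings justify ordering the promoterless donor or changing promoter class?**

They justify neither. They show only that U6 did not help from the left end, reading forward. At the right end, reading backward, it can raise knock-in severalfold. Early termination by polymerase III is no reason to dismiss it, because opening the duplex may not require a full transcript. Settling for the promoterless donor could mean having no tagged flowers to measure.

**Question 2. How should the group choose its construct?**

It should prepare three otherwise identical donors: promoterless, forward U6 outside the left arm, and reverse U6 outside the right arm. Guide sites around each whole module release it from the T-DNA. The reporter should be in frame and contain an intron. Two days after infiltration with the same nuclease and guides, each activity is divided by the promoterless activity. The best donor over at least three independent experiments goes forward. Without a screen, right-end reverse is the default, although the evidence is slim and does not separate position from direction. Crediting transcription itself would require an inactive-promoter control.

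Optional additions are the staggered cutter vCas9 and donor tethering. Tethering uses piggyBac terminal repeats around the donor and integration-defective piggyBac transposase on the Cas9 C-terminus, as the N-terminal fusion cuts poorly. Combined gains will be smaller than the product of the separate gains.

**Question 3. How many plants should be ordered, and which can be used?**

At knock-in frequency p, a 95% chance of at least one event requires ln(0.05)/ln(1−p) regenerants. Assuming 3% gives about 100 plants, while assuming 9% with all the additions gives 32. Neither frequency is assured in petunia, and obtaining several independent lines will take more plants. Before measuring flowers, the group should sequence both junctions from outside the arms, establish that the insertion is full length, and check its segregation in progeny.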